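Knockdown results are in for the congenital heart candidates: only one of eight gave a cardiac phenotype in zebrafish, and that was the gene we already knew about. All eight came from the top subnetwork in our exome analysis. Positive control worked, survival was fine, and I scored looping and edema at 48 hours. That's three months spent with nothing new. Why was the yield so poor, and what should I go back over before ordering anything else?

My best bet is that the known gene was carrying the subnetwork. Network methods can pull in neighbors of a strong gene that ranked well only by chance. Check the other seven's p-values and carrier counts, then rerun with the known gene's score set to zero. If the module disappears, rerank candidates on their own evidence: de novo variants, constraint, fetal heart expression and support in an independent cohort.

If you used HotNet2 on rare-variant p-values, also check how many genes you scored. It mostly picks connected genes from your list, so with an underpowered cohort, supplying 50 or more can leave most hits false. Score only network genes with FDR below 0.5, or the top 20 if fewer pass, and see which candidates persist across delta values. A highly polygenic trait may need a longer list.

Next is incomplete knockdown, since your positive control doesn't validate the other reagents. Zebrafish paralogs can cover for a lost gene, and splice morpholinos leave mature maternal transcripts untouched. Check for duplicates and early expression, and confirm the effect on each target in any saved material. For retesting, I'd use F0 CRISPR with three or four guides per gene, targeting paralogs together.

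Third, looping and edema at 48 hours miss later valve, trabeculation and functional defects, so score again at 72 to 120 hours in a myl7 reporter with heartbeat videos. Revisit the patients' lesions and variants too. Septation needs a mouse, and a suspected gain-of-function allele needs expression or knock-in.

Do the rerun before ordering anything. If the module holds, retest the best two or three genes. If it collapses and none has independent support, put the money into more patients or trios.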